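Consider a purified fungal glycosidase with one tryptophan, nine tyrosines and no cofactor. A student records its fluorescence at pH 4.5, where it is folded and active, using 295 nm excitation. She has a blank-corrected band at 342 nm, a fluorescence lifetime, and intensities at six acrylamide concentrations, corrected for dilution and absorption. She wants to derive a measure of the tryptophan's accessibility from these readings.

The pH of 4.5 is the deciding detail. Fluorescence is a sum over everything excited, and at 295 nm that can include tryptophan and ionized tyrosine. With intensity shares w and 1 − w, the initial quenching slope is K = wK(Trp) + (1 − w)K(tyrosinate).

The acid equilibrium gives an ionized-to-neutral ratio of 10^(pH − pKa), so the ionized fraction is 1/(1 + 10^(pKa − pH)). At pH 8, a tyrosine with a lowered pKa of 8 is half ionized. Its 340-345 nm emission then resembles tryptophan's, and a tryptophan-free variant is needed to detect it. At pH 4.5, even a pKa of 7 gives only about 0.3%. Thus w is effectively 1, and she can proceed directly.

A lone emitter with lifetime τ₀ decays at rate 1/τ₀. Quencher at concentration [Q] adds a rate kq[Q]. Intensity varies inversely with the total rate, so F₀/F = 1 + kqτ₀[Q]. She should fit this line, divide its slope by τ₀, and compare kq with that of free tryptophan. Her 342 nm peak indicates partial exposure.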